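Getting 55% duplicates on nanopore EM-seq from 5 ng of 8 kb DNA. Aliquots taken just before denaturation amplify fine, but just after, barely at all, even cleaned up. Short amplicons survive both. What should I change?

Make the denaturation gentler, with more formamide and less heat. Your aliquots point to strand damage during that step, since a break every few kilobases ruins an 8 kb template while sparing most short amplicons. The few intact survivors then dominate the PCR, giving you duplicates. Cleanup should have removed an inhibitor, and earlier nicks would have hurt the first aliquot too.

If you're heating with NaOH, that is the likeliest cause, but even the standard 20% formamide at 85 °C can cost you long strands. Elute the oxidised DNA in 6.6 µl, add 13.4 µl of fresh deionised formamide (about 67%), and heat for 10 minutes at 80 °C, then put it straight onto ice. The extra formamide lowers the melting temperature enough to more than offset the cooler incubation. Add the deamination reagents directly, as APOBEC tolerates this much in the standard 100 µl reaction. Treat these as conditions to test, because the drop in duplicates may vary and incomplete denaturation leaves cytosines unconverted.

The other candidate is something that makes heating more damaging, such as residual iron from the TET2 reaction or unbuffered water. Check that the stop reagent goes in, wash the beads thoroughly, and elute in the kit buffer without carrying beads over.

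To separate these, split one batch of oxidised practice DNA into an unheated control, your current conditions, standard formamide, 67% formamide at 80 °C, and your current conditions after an extra cleanup. Clean them all identically and compare long and short products at a cycle number below plateau. Rescue by the extra cleanup implicates carryover, while rescue only by milder treatment implicates the denaturation itself.

Take the best two through deamination with unmethylated lambda sheared to the same length. Aim for at least 99.5% conversion, and inspect individual reads for unconverted stretches, which reveal incomplete melting or reannealing. Then put all the converted DNA into PCR and use the fewest cycles that give enough for ligation.

If nothing helps enough, shear to 3 to 5 kb so that more molecules survive intact, and raise the input if you can. Sequencing the existing library more deeply will mostly buy more duplicates.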